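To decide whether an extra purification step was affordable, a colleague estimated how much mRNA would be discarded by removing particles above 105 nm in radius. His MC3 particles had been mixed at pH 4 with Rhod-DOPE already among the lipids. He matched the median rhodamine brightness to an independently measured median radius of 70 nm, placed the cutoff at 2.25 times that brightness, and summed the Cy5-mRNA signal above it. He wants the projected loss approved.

The loss is probably overstated because the brightness cutoff is too low. His factor of 2.25 is (105/70)², which treats rhodamine as a surface marker. In particles prepared this way, Rhod-DOPE scales with volume. The likely explanation is that protonated MC3 gathers the negatively charged dye into the core as it gathers the mRNA.

The cutoff should be (105/70)³, or about 3.4 times the median brightness. His present threshold corresponds to 70 × 2.25^(1/3), or about 92 nm, so he has written off all the RNA in acceptable particles between 92 and 105 nm. He should sum Cy5 above the new threshold and divide by total Cy5. If illumination was evanescent, he must first correct for the dimming of large particles.

Because this behaviour is established for few formulations, he should confirm it before the decision is made. Among uniformly loaded particles, log rhodamine plotted against log Cy5 should have a slope near 1, meaning their ratio barely depends on size. A labelled PEG-lipid should give 2/3, and his squared rule would suit that label.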